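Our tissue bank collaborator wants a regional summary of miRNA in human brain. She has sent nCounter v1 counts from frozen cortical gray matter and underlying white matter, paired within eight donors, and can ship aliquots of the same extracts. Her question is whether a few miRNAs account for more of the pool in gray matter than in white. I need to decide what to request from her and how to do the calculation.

I want those aliquots. Gray matter is rich in neurons, so I expect plenty of miR-124, and the v1 assay can fail to see it even in induced neurons where it dominates. The evidence is thin and I can't assume the same outcome in tissue, but qPCR will tell me. Rechecking only the big counts would not.

The regional comparison makes this matter. A missing share f scales the remaining shares by 1/(1 − f), and f probably differs between gray and white matter. Pairing by donor won't cancel that, and neither will renormalizing.

I'll list the expected neuronal and glial miRNAs, then assay miR-124 and any others that are unexpectedly low. Two miRNAs with solid signals on both platforms will serve as anchors. Within each extract, a missed target's count is roughly the normalized anchor count × 2^(anchor Cq − target Cq). I'll average the two answers, overwrite the failed value with a note that it came from qPCR, and derive all shares afresh.

Her conclusion should survive using either anchor alone. If the panel turns out to follow miR-124 properly, I'll leave its counts as they are.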